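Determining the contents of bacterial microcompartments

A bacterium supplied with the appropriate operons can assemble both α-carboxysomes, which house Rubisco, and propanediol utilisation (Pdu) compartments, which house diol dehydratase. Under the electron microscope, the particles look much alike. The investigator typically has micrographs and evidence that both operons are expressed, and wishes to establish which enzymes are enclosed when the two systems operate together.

A purified sample represents only what its purification recovers. Each compartment's standard procedure can yield its own enzyme with no detectable activity from the other, even when the shells share proteins. The culture must therefore be split before lysis and both procedures followed unchanged. Because the cause is unknown, a hybrid procedure is no dependable substitute.

For carboxysomes, wash cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃). Resuspend in TEMB containing 10% CelLytic B and protease inhibitors, and sonicate twelve times for 30 seconds, resting 30 seconds between bursts. Clarify (12,000 × g, 10 minutes) and pellet (47,000 × g, initially 30 minutes). Resuspend in TEMB and centrifuge through 10–50% sucrose (105,000 × g, 30 minutes). Immunoblotting should locate particles near 40%.

For Pdu compartments, wash cells twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Combine this buffer 2:3 with B-PER II. Cells from 400 mL require 25 mL of mixture with 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes, clarify as above and pellet (20,000 × g, 20 minutes). Wash with the buffer-detergent mixture, resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, and clear three times (12,000 × g, one minute).

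Both preparations are then assayed for both enzymes, blotted for both shell families and examined by electron microscopy. No enzyme should be called unencapsulated until the lysate and discards have been checked. Mixed shells with largely separate cargo are expected, but two-colour imaging of intact cells is needed to look for particles containing both cargoes.

The evidence extends only to this pair in Salmonella. Passing single-operon strains through both procedures establishes selectivity and carry-over in the host at hand.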